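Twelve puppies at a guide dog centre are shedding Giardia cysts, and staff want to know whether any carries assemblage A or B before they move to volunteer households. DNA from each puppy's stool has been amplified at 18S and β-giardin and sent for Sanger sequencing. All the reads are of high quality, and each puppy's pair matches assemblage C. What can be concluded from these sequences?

A chromatogram shows whichever templates dominate after amplification. After n cycles, two templates' starting ratio is multiplied by roughly rⁿ, where r is the ratio of their per-cycle amplification factors. If r were 0.9 for B against C, 35 cycles would shrink B's relative abundance about fortyfold, hiding it. Both 18S and β-giardin often disfavour B, so pure C and a mixture can produce identical reads. These puppies therefore remain undetermined. Add an assay with different preferences, such as glutamate dehydrogenase, and declare "none detected" only once tests that reveal A and B in mixtures have succeeded.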